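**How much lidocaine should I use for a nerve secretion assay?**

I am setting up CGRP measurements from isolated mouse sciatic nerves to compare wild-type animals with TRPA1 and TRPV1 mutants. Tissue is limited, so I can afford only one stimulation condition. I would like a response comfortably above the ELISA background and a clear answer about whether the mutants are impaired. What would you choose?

Most people would try 30 mM first, expecting a bigger signal. It actually gives less CGRP from wild-type nerves than 10 mM does, and more from knockouts, because it triggers release that bypasses both channels, partly through stored calcium. Your groups could look identical despite complete channel loss.

Put all your tissue into 10 mM, which is 2.71 mg/mL anhydrous lidocaine hydrochloride, at pH 7.4. Give each nerve one five-minute exposure and subtract its preceding baseline. Expect either knockout to lose over nine-tenths of the response. This concentration works, although it is not a proven optimum.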